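A normal bacterial count is easily mistaken for a successful gut transplant. In antibiotic-treated mice, however, the count recovers within days even if nothing is transplanted, whereas tube-fed donor faeces need about a week to establish a donor-like community. A total can come right while the structure behind it is still wrong.

**Try predicting**

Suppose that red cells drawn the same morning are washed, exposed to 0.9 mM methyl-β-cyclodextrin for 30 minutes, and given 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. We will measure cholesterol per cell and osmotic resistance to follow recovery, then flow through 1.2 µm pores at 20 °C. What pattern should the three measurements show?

Recovery is followed here through properties other than the function of interest. If that function has extra requirements, they will announce success too readily.

**Match the parts**

- Antibiotic clearance corresponds to cholesterol removal.
- Bacterial count corresponds to cholesterol per cell.
- Community composition corresponds to the membrane's set of lipid domains.

The comparison warns against predicting that everything recovers together. It cannot say what will lag, or that extra time would help as it does in mice.

**What to know and do**

Under these conditions, content and osmotic resistance recover, but filtration stays about as poor as in depleted cells. Central sphingomyelin domains return, while the rim's cholesterol-enriched domains do not, although their absence is not proven to cause the poor flow.

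Since a lipid assay would pass these cells, examine them alive by confocal microscopy, beside untreated and depleted controls. Use the cholesterol probe mCherry-D4 at 0.55 µM for 25 minutes at 20 °C. It can bind where there are no domains, so count rim and central domains separately instead of measuring brightness.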